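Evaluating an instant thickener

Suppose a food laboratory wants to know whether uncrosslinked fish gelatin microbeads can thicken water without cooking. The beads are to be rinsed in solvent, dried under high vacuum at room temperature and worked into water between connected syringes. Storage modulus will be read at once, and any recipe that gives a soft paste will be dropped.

An early modulus reading arises from both the beads' ability to gel and how far they have hydrated. Drying can alter the second of these. Uncrosslinked porcine type A beads held at 0.001 Torr and 25 °C for a day take roughly six times as long as air-dried beads to absorb a droplet. They consequently stiffen late when mixed at 20 wt% in deionized water, although the two powders reach comparable stiffness if both first soak for an hour.

For fish gelatin, this is a reason to check before discarding recipes. Divide one washed batch, drying half as planned and half in air for 24 hours at 25 °C and about 25% relative humidity. Time the uptake of a 20 µL droplet on each. Then compare moduli with and without a 60-minute soak, using identical mixing.

A gap that soaking closes indicates slow hydration, which calls for air drying in an instant product. A persistent gap suggests a lasting change. Retain the vacuum step for this screen only if it produces no lag.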